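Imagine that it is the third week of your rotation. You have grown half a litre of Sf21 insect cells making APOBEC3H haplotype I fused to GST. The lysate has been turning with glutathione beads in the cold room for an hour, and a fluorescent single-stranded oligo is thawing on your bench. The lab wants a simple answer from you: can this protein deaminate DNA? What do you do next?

Most of you would wash, elute and assay. You might then see nothing and tell everyone that the enzyme is dead. But this fusion can work perfectly well on the resin and become undetectable in the assay once you elute it. Your empty lane cannot support that verdict.

So bring the DNA to the beads. Wash them, resuspend them in reaction buffer, and add the oligo to 100 nM right away. Don't save them for tomorrow, because activity declines even at four degrees. Keep them mixing for two hours at thirty-seven, spin them down, and give the supernatant uracil DNA glycosylase and then alkali. On a denaturing gel, cut DNA divided by cut plus uncut, with background removed, is your fraction deaminated. Catalytic mutant beads should yield no product.

Why does elution hurt? Perhaps attachment steadies the protein, but we don't know, so don't trust quick hands to save you. This is also just a qualitative observation on one construct. You can test it yourself by splitting a batch and assaying equal protein both ways.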